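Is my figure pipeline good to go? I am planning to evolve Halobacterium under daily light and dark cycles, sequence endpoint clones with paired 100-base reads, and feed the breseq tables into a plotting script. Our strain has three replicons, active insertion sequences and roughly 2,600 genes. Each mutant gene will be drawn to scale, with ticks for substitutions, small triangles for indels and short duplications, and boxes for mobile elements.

Your script turns a summary of short alignments into a picture of a complete molecule. That works when reads contain the whole change. When the change is longer than a read and consists of sequence found elsewhere in the genome, only its boundaries are distinctive. The middle can vanish from the summary, probably because its reads fit the existing copies equally well.

For many insertion sequences, the boundaries are two copies of the target, one on each side. Your figure could thus have too many triangles and too few boxes, with some additions drawn about a hundred times too small.

Add a classification step before plotting, because a breseq line such as "(9 bp)1→2" can stand for an entire unnamed element. Mark one-to-two duplications of about 8–11 bp as probable insertions. The evidence for this rule is narrow, and versions may differ, so check the clipped reads and run flanking PCR on the genes you will feature, with the ancestor alongside and time for several kilobases of extension. Sequence both ends, since duplication length alone won't identify the element.

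For each insertion, draw the ancestral length plus the element plus one target length. A 0.9 kb gene receiving a 1.4 kb element becomes about 2.3 kb. Put the box between the two repeats, label the gene as interrupted, and use dashed outlines for insertions that are still only inferred.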